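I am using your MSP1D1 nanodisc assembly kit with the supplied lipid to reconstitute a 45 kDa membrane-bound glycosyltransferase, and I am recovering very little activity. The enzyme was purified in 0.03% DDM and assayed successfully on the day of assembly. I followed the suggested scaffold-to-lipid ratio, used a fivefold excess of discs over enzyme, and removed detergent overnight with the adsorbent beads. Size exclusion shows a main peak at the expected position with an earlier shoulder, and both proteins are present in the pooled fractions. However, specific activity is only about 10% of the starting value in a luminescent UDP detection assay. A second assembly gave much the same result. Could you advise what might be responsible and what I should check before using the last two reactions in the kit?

First check how specific activity was calculated. With five discs per enzyme, the enzyme is only about 16% of total protein, which could explain most of the loss. Quantify its band against standards on a gel.

If the loss is real, check these before assembling again:

- The lipid may be unsuitable, as many glycosyltransferases need anionic lipids. Compare the kit lipid with and without 25% PG, added to enzyme in DDM.
- A lipid acceptor may not reach the discs. If adding DDM restores activity, try incorporating the acceptor during assembly.
- The enzyme may decay overnight. Test a mock incubation without beads, and shorten detergent removal to four hours if needed.

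Assay the shoulder separately, since it may contain inactive aggregates. Use one reaction for the best condition and reserve the other.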